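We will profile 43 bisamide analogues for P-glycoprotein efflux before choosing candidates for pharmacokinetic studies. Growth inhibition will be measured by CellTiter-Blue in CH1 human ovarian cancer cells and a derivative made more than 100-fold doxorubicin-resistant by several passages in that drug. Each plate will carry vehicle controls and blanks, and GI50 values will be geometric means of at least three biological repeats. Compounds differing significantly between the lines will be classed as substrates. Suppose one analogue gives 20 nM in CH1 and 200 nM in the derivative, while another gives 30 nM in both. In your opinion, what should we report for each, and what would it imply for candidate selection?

I get a resistance ratio of 10 for the first analogue and 1 for the second, so my question is how safely I can attribute that difference to P-glycoprotein.

Doxorubicin selection can also alter topoisomerase II, apoptosis or other transporters. However, resistance above 100-fold is very typical of P-glycoprotein overexpression, and a topoisomerase change should matter little to bisamides unless they share that mechanism. General resistance to death, or a different growth rate, would have to shift one analogue tenfold while leaving its close relative untouched. Assuming they share a target, that seems unlikely, and structure-dependent efflux explains the pair much more naturally. Another pump remains possible, so I would check once that a selective inhibitor such as tariquidar collapses the tenfold shift, but I expect that it would.

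I also wonder whether a ratio of 1 could conceal transport. A highly permeable compound can re-enter cells as quickly as it is pumped out. Still, if cells this resistant cannot protect themselves against it at 30 nM, where pump saturation is unlikely, any efflux is probably of little practical consequence. For borderline analogues I would look at the ratio and its confidence interval, since missing significance does not establish equality, but this pair is well separated.

I would report the first analogue as a likely P-glycoprotein substrate, with GI50 values of 20 and 200 nM and a tenfold ratio, provided the repeats support it. I would report the second as showing no detectable P-glycoprotein-mediated efflux in this assay, at 30 nM in both lines. Other properties being comparable, I would advance the second to pharmacokinetic studies. Its 1.5-fold lower potency in CH1 is trivial beside the first compound's risk of reduced oral absorption, transporter-mediated clearance and weaker activity in tumours expressing the pump.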